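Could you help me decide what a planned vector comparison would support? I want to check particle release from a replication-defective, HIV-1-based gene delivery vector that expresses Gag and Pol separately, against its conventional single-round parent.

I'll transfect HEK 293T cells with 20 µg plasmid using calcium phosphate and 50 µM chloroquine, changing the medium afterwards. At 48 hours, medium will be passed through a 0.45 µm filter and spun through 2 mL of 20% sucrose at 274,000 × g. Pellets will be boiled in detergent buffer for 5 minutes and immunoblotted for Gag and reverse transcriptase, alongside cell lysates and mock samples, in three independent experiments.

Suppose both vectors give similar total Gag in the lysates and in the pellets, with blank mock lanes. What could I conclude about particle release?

Release is judged from pelleted Gag relative to cellular Gag, so the issue is whether anything distorts that ratio differently between vectors.

Aggregates or debris could contribute Gag, and blank mocks cannot exclude this because they contain none. Separate Pol expression might also change protease-related toxicity, so this background need not cancel exactly. To conceal a substantial release defect, however, debris would have to supply much of one pellet's signal. That is unlikely: Gag buds efficiently without Pol, the medium change removes most transfection precipitate, filtration removes large fragments, and the cushion holds back most soluble protein.

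The vectors may also process Gag differently, and precursor and capsid need not transfer or bind antibody equally. Comparing p24 alone could mislead, but counting all Gag species in unsaturated exposures should leave only a modest bias.

The supported conclusion is that both vectors release broadly similar amounts of Gag-containing particles, with no major release defect from separating Gag and Pol at 48 hours. This does not establish equal maturation, Pol or genome packaging, or gene delivery. The Gag banding pattern and reverse transcriptase blot address processing and Pol content, while delivery requires a transduction assay.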